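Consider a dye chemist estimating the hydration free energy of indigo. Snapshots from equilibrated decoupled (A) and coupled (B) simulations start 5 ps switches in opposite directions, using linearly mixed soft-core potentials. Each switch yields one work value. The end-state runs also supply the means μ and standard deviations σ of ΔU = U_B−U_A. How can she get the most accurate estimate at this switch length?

A hasty estimate risks bias because late water expulsion inflates insertion work. Lingering water raises ΔU, so coupling should increase whenever ΔU exceeds a moving target, E = (1−λ)μ_A + λμ_B.

Retaining soft-core, differentiate the enveloping distribution sampling potential, with β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

B's forces receive weight λ/[λ + (1−λ)exp(sβ(ΔU−E))]. This rises with ΔU, clearing water earlier, only for negative s. Scaling to ΔU's range, start at s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Work includes E's change. The path ends at U_B−μ_B, so add μ_B to the Bennett estimate. Verify reduced dissipation against linear switching.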